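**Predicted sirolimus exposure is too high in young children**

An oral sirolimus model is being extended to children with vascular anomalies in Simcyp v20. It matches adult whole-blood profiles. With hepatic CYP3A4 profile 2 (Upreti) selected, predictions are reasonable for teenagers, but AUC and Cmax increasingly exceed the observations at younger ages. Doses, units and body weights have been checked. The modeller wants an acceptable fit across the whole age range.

Oral exposure reflects both the intestine and the liver: AUC = dose × fa × Fg × Fh / CL. The fractions are those absorbed, escaping gut metabolism and escaping hepatic first pass. When gut extraction is extensive, too little intestinal activity inflates AUC even with a correct liver function.

Simply changing to profile 1 (Salem) will not locate the fault. In v20, Salem brings a maturing intestinal curve and Upreti brings no intestinal ontogeny, so that switch alters both organs.

1. Select each hepatic profile and write down the intestinal CYP3A4 settings that accompany it. Recheck these in any other version.
2. Enter the same gut curve explicitly under both hepatic profiles, and run the pair. This step matters most, because it isolates the liver.
3. Do this for the maturing, flat and Upreti gut curves, giving six runs. Create the last by copying the Upreti hepatic parameters into the intestinal ontogeny. Keep CYP3A5 ontogeny constant.
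4. Export hepatic and intestinal abundance, Fg and clearance by age. Extra enzyme in either organ should reduce AUC. If it does not, review your entries.
5. Compute FE = predicted/observed for each AUC, Cmax and trough. With sparse sampling, take predicted Cmax at the observed peak time.
6. Compute bias as 10^mean(log10 FE) and absolute average fold error as 10^mean(|log10 FE|). The latter is acceptable up to 2 and good up to 1.25.
7. Regress FE on age, and favour a combination with small error and a slope close to zero. If the gut curve changes which liver profile ranks first, state that the oral data cannot identify hepatic maturation.

Using Upreti in both organs may shrink the error and its age trend. However, the idea rests on limited tacrolimus evidence, and findings elsewhere are mixed. Confirm it with your sirolimus data, especially troughs, which it may underpredict. A better fit does not prove that young children have more gut enzyme, since mRNA and protein evidence disagree.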